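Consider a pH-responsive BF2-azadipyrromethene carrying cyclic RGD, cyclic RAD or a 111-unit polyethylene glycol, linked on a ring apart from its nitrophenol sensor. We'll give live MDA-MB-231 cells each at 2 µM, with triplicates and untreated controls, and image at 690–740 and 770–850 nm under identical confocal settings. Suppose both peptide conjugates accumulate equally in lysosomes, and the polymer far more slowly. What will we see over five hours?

Your two channels should report the protonated phenol at 690–740 nm and the phenolate at 770–850 nm. Proton exchange takes well under a second, endosomal acidification takes minutes, and lysosomal delivery takes roughly half an hour to two hours, so trafficking will set the pace.

I would consider whether the attachments make the images incomparable. Because they sit away from the sensor, they should leave the chromophore largely unchanged, and shifts of a few nanometres matter little in windows 50 and 80 nm wide. A pKa shift of 0.3 to 0.5 units is plausible and would change the channel ratio two- to threefold. That matters for assigning pH, which needs a titration of each conjugate, but it is small beside the several-hundredfold change between neutral medium and lysosomes. It is unlikely to disguise a large uptake difference if you inspect both channels.

Nothing should run out, either. Roughly 0.3 ml of medium holds 600 pmol of dye, while 50,000 cells occupy about 0.1 µl. Even hundredfold accumulation would remove only about 3%. Lysosomal buffering, in the tens of millimolar and backed by proton pumping, should also comfortably exceed the dye load.

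You should therefore see RGD and RAD behaving alike, with phenolate signal at the cell surface early, puncta within about an hour, and brighter, often perinuclear vesicles by five hours. Those vesicles will gain phenol emission and will show in both channels if the pKa is near lysosomal pH. The roughly 5 kDa PEG conjugate should give little early cellular signal and fewer, fainter puncta by five hours, while untreated cells stay nearly dark. Any dye left in the medium will contribute diffuse phenolate background. The matching peptide images would give you no evidence of RGD-specific integrin uptake.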